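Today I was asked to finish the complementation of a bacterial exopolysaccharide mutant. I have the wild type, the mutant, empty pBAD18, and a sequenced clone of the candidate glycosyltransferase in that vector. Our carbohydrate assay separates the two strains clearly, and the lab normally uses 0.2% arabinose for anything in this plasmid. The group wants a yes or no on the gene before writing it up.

I can't base that answer on one induced culture. A multicopy plasmid may leak enough enzyme for full rescue, and strong induction can drive production down to the mutant level. The uninduced culture therefore has to be a primary test.

First, I'll build four strains by putting the clone and the empty vector into each background. The wild type with the clone will tell me whether overexpression does damage.

Second, I'll keep arabinose out of the starters and glucose out of the assay medium, since glucose would silence the leak I may depend on.

Third, I'll divide each strain among 0, 0.0002%, 0.002%, 0.02% and 0.2% arabinose. The middle doses are only starting points and may induce cells unevenly.

Fourth, I'll take growth curves, harvest at a comparable phase, and divide polysaccharide by cell density. That division alone won't correct for a culture running many hours behind.

Fifth, I'll work out percent rescue at every dose, including zero, as 100 × (C − M)/(W − M). C is the mutant with the clone, and M and W are the empty-vector mutant and wild type at that dose.

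I'll read the zero-dose result first. If it rescues reproducibly, my answer is yes, whatever induction does. For later work I'll choose the lowest dose giving nearly wild-type output and normal growth. Wherever the clone slows the wild type or lowers its output against empty vector, failed rescue tells me nothing. Partial rescue with an unharmed wild type calls for more arabinose. If no dose succeeds, I'll try a single copy under the native promoter before saying no.

If possible, I'll also check a second phenotype, such as lipopolysaccharide banding, across the doses, because it may need a different amount of enzyme. Support for this suppression is thin and its mechanism is unknown. My gene could well require induction, so both conditions stay in.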